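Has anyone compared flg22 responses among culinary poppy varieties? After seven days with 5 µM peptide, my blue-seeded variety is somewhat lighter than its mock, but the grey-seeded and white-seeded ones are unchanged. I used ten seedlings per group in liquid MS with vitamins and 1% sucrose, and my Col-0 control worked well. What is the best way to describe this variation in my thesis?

Rerun all three varieties in sucrose-free treatment medium before describing them as different. With 1% sucrose, responsive poppies can appear unaffected. Col-0 is inhibited anyway, so it cannot reveal that problem.

Germinate for two to five days on your normal solid MS. Then use 24-well plates, each well holding 500 µL of sugar-free MS with vitamins at pH 5.7, plus water or 5 µM flg22. Ten seedlings per group is fine. Allow five to seven days at 23–25 °C with a 16-hour photoperiod before weighing.

This advice rests on sparse evidence, so run your old medium alongside, matching MS strength and replacing neither liquid. Do an independent repeat too.

Express inhibition as 100 × (1 − mean treated weight / mean mock weight) per variety, medium, and experiment. Responders should come out roughly a quarter lighter. If the varieties converge without sucrose, your thesis should call the earlier variation medium-dependent. If one stays unchanged, try a luminol assay on its leaf discs before claiming insensitivity.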